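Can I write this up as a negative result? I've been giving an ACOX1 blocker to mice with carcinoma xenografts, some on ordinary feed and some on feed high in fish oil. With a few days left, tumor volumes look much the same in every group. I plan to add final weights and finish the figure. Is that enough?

Writing "no effect" could bury a real response. With fish oil, ACOX1 blockade can leave similarly sized tumors holding fewer cancer cells, apparently padded by fluid, necrosis and maybe stroma. Weight probably misleads too.

Make your main outcome drained tumor weight multiplied by viable fraction. That fraction is the share of tissue area occupied by pan-keratin-positive cancer cells with intact nuclei, outside necrosis. Score whole sections blind, keeping torn ones but ignoring gaps and skin. The evidence is preliminary, so see whether your slides and drainage explain any disagreement with volume.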